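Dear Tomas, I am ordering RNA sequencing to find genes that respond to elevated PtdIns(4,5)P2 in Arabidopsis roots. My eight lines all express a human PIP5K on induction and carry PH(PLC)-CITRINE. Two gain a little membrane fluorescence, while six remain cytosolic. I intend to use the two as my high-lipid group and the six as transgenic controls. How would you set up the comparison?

That comparison could cancel real expression differences, because your controls may be full of PtdIns(4,5)P2. Root PH(PLC) can stay cytosolic despite massive accumulation.

Before sequencing, measure lipids in all eight lines and the parent, induced and mock, by ³²P labeling and thin-layer chromatography. Normalize to total labeled phospholipid. Assign groups by reproducible increases in PtdInsP2 and PtdInsP2/PtdInsP beyond the parent's response, requiring parent-like mock levels. Loss of the PtdIns4P sensor PH(FAPP1) from the plasma membrane provides support only. Since substrate also falls, responding genes may reflect either lipid.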